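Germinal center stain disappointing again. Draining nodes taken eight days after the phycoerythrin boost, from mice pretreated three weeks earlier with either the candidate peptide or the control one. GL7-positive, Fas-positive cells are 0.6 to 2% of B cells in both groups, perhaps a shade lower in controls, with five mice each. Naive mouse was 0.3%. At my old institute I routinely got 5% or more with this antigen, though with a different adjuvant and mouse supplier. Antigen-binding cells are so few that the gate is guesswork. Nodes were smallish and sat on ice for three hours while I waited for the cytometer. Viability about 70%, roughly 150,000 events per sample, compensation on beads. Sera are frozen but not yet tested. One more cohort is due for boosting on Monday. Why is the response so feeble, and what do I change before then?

My best bet is weak immunization, with the adjuvant the main suspect, since the nodes were small before they ever sat on ice. Also, if this was their first whole phycoerythrin, it's effectively a primary B cell response and day eight may be early. Handling probably cost me more, because germinal center cells die readily. The supplier comes last.

Before Monday I'll run the sera against naive serum for anti-phycoerythrin IgG. Good titers would point toward handling or staining, and poor ones toward immunization or timing. I'll also stain Peyer's patches, fresh and after three hours on ice, to test both the panel and the delay.

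Unless titers are strong, I'll return to my old adjuvant and dose, or use 20 µg subcutaneously in a squalene emulsion with MPL, identically in both groups. A few mice without pretreatment will show whether that step itself suppresses the response. If the adjuvant can't arrive, I'd rather postpone a few days.

I'll book the cytometer for day 10 to 12, harvest just beforehand into cold medium with serum, and collect one to two million events with viability and dump gates. The PE channel stays reserved for antigen, gated against naive cells. If binders remain scarce, I'll enrich with anti-PE beads, and only then compare suppliers. For now, the group difference means nothing.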